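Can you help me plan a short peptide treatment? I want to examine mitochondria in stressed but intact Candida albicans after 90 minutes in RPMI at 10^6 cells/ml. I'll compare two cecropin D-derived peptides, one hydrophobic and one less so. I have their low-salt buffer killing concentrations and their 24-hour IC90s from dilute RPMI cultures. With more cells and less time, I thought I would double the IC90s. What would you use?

I wouldn't raise them. At your density in RPMI, both peptides permeabilise cells within 90 minutes at their dilute-culture IC90s, so doubling would give you leaky cells.

Nor can you apply one correction to the buffer figures. The hydrophobic peptide's dilute-culture IC90 equals its buffer killing concentration, whereas the other's is about 30-fold higher than its own. For the hydrophobic one, you therefore need to look below the buffer value.

Prepare an independent twofold series for each in RPMI, covering both sides of its buffer value; 0.4–100 μM is a practical range. Expose 10^6 cells/ml for exactly your 90 minutes, and keep an untreated sample. Read XTT reduction, locate the 90% inhibition point under these conditions, and try lower doses first.

Score those with Sytox Orange. Partial inhibition and permeabilisation can lie less than a twofold step apart, so fill in intermediate concentrations if none qualifies. Add colony counts if you intend to report that the cells survive.

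Image each peptide at a dose that lowers activity partway while leaving most membranes intact.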